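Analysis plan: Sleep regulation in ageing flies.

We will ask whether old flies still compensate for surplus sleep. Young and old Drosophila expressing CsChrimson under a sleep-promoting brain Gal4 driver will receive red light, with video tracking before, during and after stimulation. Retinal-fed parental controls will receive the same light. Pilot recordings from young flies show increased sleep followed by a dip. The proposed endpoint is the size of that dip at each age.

Sleep during and after stimulation can depend on different cells within one driver, so the dip could originate in the ventral nerve cord. At each age, we will therefore run all genotypes with and without tsh-Gal80, confirming by imaging that it clears the cord and spares the target. For each phase, we will subtract the controls' change from baseline from the experimental change, then test whether Gal80 alters that effect. A dip that vanishes despite comparable induction will not count as compensation. Survival leaves homeostasis possible. Evidence for such splits is limited and comes from heat activation.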